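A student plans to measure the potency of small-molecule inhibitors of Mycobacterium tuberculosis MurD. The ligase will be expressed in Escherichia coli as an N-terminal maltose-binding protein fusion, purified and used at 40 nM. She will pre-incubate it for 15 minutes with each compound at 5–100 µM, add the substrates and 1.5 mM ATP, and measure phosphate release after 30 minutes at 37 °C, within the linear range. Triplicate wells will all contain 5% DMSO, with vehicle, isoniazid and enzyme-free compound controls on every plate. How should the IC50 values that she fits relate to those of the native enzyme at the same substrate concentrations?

MurD uses ATP to join D-glutamate to UDP-MurNAc-L-alanine, releasing one phosphate per turnover. Within the linear range, phosphate therefore reports the rate, and each IC50 reflects inhibitor binding and any competition with substrates.

The maltose-binding protein is large, but to shift potency it would have to obstruct the binding site or alter domain closure. It normally folds as a separate, tethered unit, and MurD works as a monomer with its active site in a cleft between domains, so there is little reason to expect either in an active fusion. Even if some protein is inactive, that lowers the signal without changing fractional inhibition. At 40 nM, the enzyme is 125-fold below the lowest compound concentration and cannot appreciably deplete it.

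Her IC50 values should therefore be close to those of the native enzyme under the same conditions, for compounds whose midpoints fall within 5–100 µM. DMSO is matched throughout, enzyme-free wells reveal compound background, and isoniazid should show no inhibition. She should report the values with the substrate concentrations and pre-incubation time.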